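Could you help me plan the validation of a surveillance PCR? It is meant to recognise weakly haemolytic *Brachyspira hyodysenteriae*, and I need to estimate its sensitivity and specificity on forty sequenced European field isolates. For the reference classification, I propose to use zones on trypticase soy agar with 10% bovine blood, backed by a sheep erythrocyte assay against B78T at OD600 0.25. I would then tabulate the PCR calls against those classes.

Retest every plate-weak isolate at OD600 0.55 before you fix the reference classes. An isolate can be weak by both of your proposed tests and yet lyse sheep cells as well as B78T does at that higher density. Your table would count a negative PCR on such an isolate as a miss and a positive one as a success, so both performance estimates depend on finding it.

1. Prepare two harvests per isolate, at OD600 0.25 ± 0.05 and 0.55 ± 0.05. Bring B78T and an established weak comparator to each of those densities too.
2. Measure sheep erythrocyte lysis by the supernatants at 450 nm, with fresh broth and 2% Triton-X controls in every run. Judge early harvests against early B78T, and late harvests against late B78T.
3. If the work must be batched, a sensible first batch is the weak isolates outside the main European weak subclade, together with one from inside. Complete the rest afterwards, because ancestry is not a proven substitute for the measurement.
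4. Wherever the late harvest matches, titrate that supernatant and B78T's in twofold steps. The match could come from a strain-specific response to growth or from the assay running out of range. Do not treat the activities as equal if they separate once lysis becomes incomplete.
5. Set the classification rule before looking at the PCR calls. Low at both densities means weak. I suggest borrowing the convention for binary genome comparisons, in which a late match counts as strong, annotated weak/strong, provided that dilution does not abolish it. Keep the early value in the dataset, as the late one does not cancel it.

Finally, calculate sensitivity as PCR-positive weak isolates divided by all weak isolates, and specificity as PCR-negative strong isolates divided by all strong isolates. Report those figures with your rule, and list the weak/strong isolates and their PCR calls beneath the table.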